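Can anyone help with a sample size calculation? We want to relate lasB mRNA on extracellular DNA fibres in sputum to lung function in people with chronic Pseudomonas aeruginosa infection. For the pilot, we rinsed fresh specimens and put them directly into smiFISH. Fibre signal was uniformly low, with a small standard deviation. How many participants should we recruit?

Redo the pilot with mild DNase I pretreatment first. DNA in the fibres keeps probes off the associated RNA, so your standard deviation probably describes background. Before hybridising, expose unfixed aliquots to 0, 0.02, 0.05 and 0.1 mg/mL RNase-free enzyme (30 minutes, 37°C) and rinse. Select the lowest concentration giving distinct signal on unbroken fibres. Signal may rise around tenfold, but excess enzyme dissolves sputum. Evidence in sputum is limited, so verify specificity with equally digested scrambled-probe controls. Calculate recruitment from the new variance, holding digestion constant across specimens.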